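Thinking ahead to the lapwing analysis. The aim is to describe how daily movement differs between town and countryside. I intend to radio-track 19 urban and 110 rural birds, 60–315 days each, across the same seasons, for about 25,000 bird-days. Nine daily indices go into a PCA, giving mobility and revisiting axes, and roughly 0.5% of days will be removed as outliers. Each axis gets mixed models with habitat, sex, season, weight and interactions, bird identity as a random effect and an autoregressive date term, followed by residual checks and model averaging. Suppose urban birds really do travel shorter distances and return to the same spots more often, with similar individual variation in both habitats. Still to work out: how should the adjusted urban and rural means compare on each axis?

My first question is whether having 110 rural birds against 19 urban ones could create or distort a difference. There are about 194 days per bird, so roughly 3,700 urban and 21,300 rural bird-days. Habitat varies between birds, though, and the random effect makes the bird the effective unit. The standard error of the contrast is roughly the square root of 1/19 plus 1/110, or 0.25 between-bird standard deviations, compared with 0.18 for an even split. That costs precision without shifting the expected difference. Imbalance would be more troublesome if the smaller group were much more variable, but here the variation is similar. A difference of roughly 0.7 standard deviations should be detected about 80% of the time, although interactions will be less well resolved.

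Rural birds also supply about 85% of the PCA rows, so I wonder whether they dictate the axes. They will largely set the centre and loadings, but both groups are scored on the same scale. To lose the contrast, the indices would have to relate to each other very differently in town, and nothing here suggests that. Centring simply puts the rural mean near zero and the urban mean roughly six times as far away on the other side.

Could trimming erase the effect? It removes about 125 days. Even if every one were urban, that would be only about 3% of the urban data, far too little to plausibly reverse a sustained difference in behaviour.

I therefore expect the adjusted urban mean to be lower on mobility and higher on revisiting than the rural mean, with wider confidence intervals around the urban estimates. PCA signs are arbitrary, so I'd orient the axes so that higher scores mean more travel and more returns, then report both contrasts averaged over the same sex and season mix at a common weight.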